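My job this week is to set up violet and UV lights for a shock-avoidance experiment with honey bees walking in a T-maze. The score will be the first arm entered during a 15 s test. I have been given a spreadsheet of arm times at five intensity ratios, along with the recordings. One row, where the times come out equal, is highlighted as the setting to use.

That row balances time, but we will score entry. Time is roughly the fraction entering multiplied by the mean stay, so if UV holds bees twice as long, equal time leaves it only about a third of first entries. I'll have to check whether this pair behaves that way.

I'll rescore the recordings for first entry within 15 s, fit that fraction against log ratio, and confirm the 0.5 point with new bees. Separately, I'll plot arm occupancy each second. If entry and time won't balance together, we need different colours or a measured control baseline.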